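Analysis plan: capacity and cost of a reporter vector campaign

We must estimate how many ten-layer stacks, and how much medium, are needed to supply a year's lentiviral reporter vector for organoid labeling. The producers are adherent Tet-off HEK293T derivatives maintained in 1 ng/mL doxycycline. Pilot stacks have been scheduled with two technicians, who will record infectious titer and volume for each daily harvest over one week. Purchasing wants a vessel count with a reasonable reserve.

A stack's weekly output depends on its loosely attached cells lasting through repeated harvests. Washing at induction tends to depress that output and increase its scatter, probably by disturbing the cells. A washed pilot could therefore inflate both the order and the reserve.

Both technicians will accordingly induce without rinsing, as successive feeds dilute this dose of doxycycline sufficiently. They will drain gently and immediately begin a slow fill with 1,300 mL of warm, drug-free complete medium. The 24-hour exchange will be discarded. Daily harvests, with detached-cell counts, will run from 48 hours until marked detachment. The campaign will use identical handling.

Yield per stack will be titer × volume summed over all harvests. The vessel count will be annual demand / (mean yield per stack × downstream recovery), rounded up. Repeating that calculation with the lowest pilot yield will give a provisional reserve. Production medium will be vessels × fills × 1.3 L, with growth medium budgeted separately.

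We will not extrapolate from peak titers or single layers, since both overstate capacity. The advantage of omitting the rinse is poorly quantified, so only measured full-scale yields will enter the budget.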